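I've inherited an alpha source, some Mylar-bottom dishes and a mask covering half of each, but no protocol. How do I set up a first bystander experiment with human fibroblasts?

Start by irradiating half of a confluent monolayer and scoring 53BP1 or γ-H2AX foci in the shielded half. Before that, have your radiation safety officer confirm the isotope, activity, leak test and handling rules, and never touch the source face.

Dosimetry comes next, because alphas travel only about 4 cm in air and 40 µm in tissue. Establish the Mylar thickness (usually a few micrometres), fix the air gap, and ask a physicist to help determine energy and dose rate at the cells. Expose CR-39 plastic through a masked dish to measure fluence and confirm that the shielded side gets no tracks. Keep the mask tight beneath the Mylar for a sharp boundary.

Sterilise the dishes with 70% ethanol, rinse, and coat with fibronectin or collagen, as cells attach poorly to bare Mylar. Seed early-passage fibroblasts at around 20,000 per cm² and hold them at confluence for two or three days, which reduces background foci from replication. Feed for the last time at least a day beforehand, and mark the mask edge on each dish.

Use duplicate dishes for sham, fully shielded, half-masked and fully exposed conditions, starting at about 0.5 Gy. The fully shielded dishes check for photon leakage. If the rig allows, end the exposure with a shutter and leave dishes warm, buffered and still until fixation, since moving them may dilute signals just above the cells and weaken the bystander response. Match handling and time outside the incubator, then fix at 30 minutes and three hours in 4% formaldehyde. Stain in the dish before cutting out and mounting the film, notching it to preserve orientation.

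Score at least 500 cells per region blind, in distance bands from the boundary, excluding the penumbra seen on CR-39. Repeat on three separate days. Expect a strong direct response and at most a modest bystander increase, since not every fibroblast strain shows one.

If the exposed half is negative, check the air gap and staining. If only the shielded half is negative, try micronuclei after replating the halves separately. If you carried the dishes, also compare moved and stationary ones, each with shams, to see whether movement matters in your cells. Once you have an effect, medium transfer will test whether a stable soluble factor carries it.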